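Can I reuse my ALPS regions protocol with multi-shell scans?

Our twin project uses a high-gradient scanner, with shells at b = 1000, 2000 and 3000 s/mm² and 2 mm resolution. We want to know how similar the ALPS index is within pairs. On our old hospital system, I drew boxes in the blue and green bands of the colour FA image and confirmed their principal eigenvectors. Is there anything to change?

A voxel's principal eigenvector can stay put while a minority of left–right axons raises its Dxx. Stronger gradients do not alter that, and FA hardly registers it. Since ALPS is (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), those axons push it upward, and twins could match simply through shared tract anatomy.

Fit tensors to your b = 1000 shell and baseline images. Make a second colour image, blanked wherever the middle eigenvalue divided by the smallest exceeds 1.8. Support for that number comes from one scanner, so verify that yours loses known crossings and keeps coherent tracts before committing to it.

Working blind to pairing, at the level of the ventricle bodies, fit one 2 × 2 box into each blue and green band, entirely within unblanked, lesion-free tissue. Publish these values alongside independently drawn conventional ones, because blanking lowers ALPS partly by construction and may discard real perivascular signal.

Crossings below about 50° will slip through. Your extra shells let you inspect fibre orientation distributions for secondary left–right peaks, although that addition is untested.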